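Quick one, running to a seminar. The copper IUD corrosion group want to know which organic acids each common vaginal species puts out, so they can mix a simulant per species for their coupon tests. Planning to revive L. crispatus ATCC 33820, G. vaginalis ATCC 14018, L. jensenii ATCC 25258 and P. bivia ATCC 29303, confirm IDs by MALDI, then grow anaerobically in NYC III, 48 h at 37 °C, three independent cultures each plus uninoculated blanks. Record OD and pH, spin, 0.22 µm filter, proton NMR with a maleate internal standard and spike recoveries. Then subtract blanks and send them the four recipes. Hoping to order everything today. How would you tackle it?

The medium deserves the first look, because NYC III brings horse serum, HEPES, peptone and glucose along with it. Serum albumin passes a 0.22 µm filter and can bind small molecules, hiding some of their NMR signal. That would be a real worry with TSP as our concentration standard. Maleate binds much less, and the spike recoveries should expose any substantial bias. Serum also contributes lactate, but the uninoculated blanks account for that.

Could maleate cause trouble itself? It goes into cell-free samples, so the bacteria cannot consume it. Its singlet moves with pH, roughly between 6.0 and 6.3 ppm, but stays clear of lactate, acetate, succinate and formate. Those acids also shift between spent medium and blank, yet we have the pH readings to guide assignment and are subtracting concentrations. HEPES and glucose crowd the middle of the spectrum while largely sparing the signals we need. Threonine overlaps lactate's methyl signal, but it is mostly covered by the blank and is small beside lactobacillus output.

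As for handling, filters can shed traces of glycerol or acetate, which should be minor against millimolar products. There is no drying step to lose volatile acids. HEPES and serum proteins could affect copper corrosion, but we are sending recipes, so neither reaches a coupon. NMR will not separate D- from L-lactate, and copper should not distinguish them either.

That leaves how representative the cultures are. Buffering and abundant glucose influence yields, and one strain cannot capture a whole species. Modest differences in yield would be tolerable, but losing a whole product would change what the copper is exposed to. Would we notice if one of our strains had such a defect? With one isolate per species and only an identity check, we would take the absence as normal.

No amount of reasoning from catalogue numbers tells us whether that applies here. Experimental measurements indicate that it does: ATCC 14018 makes no detectable formate, probably because a premature stop codon interrupts its pyruvate formate-lyase gene. UPII 315-A and related Gardnerella do secrete it, though only a few isolates have been profiled. Our NMR could thus be entirely accurate while our recipe misrepresented the species.

We should order UPII 315-A as our G. vaginalis today and otherwise keep the plan. At 48 hours, we should check that formate exceeds the uninoculated medium in all three of its cultures, then include that concentration in the simulant.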